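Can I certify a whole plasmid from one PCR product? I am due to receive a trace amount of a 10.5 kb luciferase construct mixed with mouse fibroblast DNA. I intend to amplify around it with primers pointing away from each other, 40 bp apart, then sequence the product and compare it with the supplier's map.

You would be certifying 40 bases you never amplified, plus two sites overwritten by your primers. Try PrimeSTAR GXL with primers facing each other, their 5′ ends about 130 bp apart. On 8–11 kb circles, this yields the small amplicon and also the entire plasmid plus the overlap, so no gap remains.

It isn't established that variants beneath the primers are recovered, so check those sites independently before certifying them. Test this pair beside yours on serial template dilutions, and if it produces a plasmid-sized band, excise and sequence that.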